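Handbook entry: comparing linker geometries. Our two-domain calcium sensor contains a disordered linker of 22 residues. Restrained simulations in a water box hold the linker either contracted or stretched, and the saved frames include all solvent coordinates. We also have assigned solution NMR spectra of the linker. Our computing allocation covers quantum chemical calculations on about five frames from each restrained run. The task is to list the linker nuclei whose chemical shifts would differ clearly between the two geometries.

Most people would first keep the nearest waters, because they improve absolute amide proton shifts. However, each frame freezes a different water arrangement that a real sample averages out. With five frames, the resulting scatter can hide most differences between geometries. Use continuum solvent alone, since its roughly constant error cancels on subtraction.

1. Choose a representative frame per geometry and its four closest matches, within about 2 Å RMSD, so that each set describes one conformation.
2. Relax each with PM7 inside a frozen first water shell, which preserves its shape.
3. Delete every water. This step matters most, because it removes the solvent scatter.
4. Run UCBShift-X, SPARTA+ or PPM first. They cover fewer nuclei than DFT but are cheap and tend to separate states at least as well.
5. Calculate GIAO shieldings in COSMO (ε = 78.4), which converges more reliably than vacuum. Use ωB97X-D3/cc-pVDZ, although functional and basis hardly affect separation. If the linker is too large, calculate each residue in a capped fragment containing all residues within 4 Å.
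6. Convert to the shift scale with δ = σ(reference) − σ + δ(reference).
7. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a geometry. Accept S above 3.29, meaning under 10% overlap for Gaussians of equal width. Score every nucleus, because atom type is no guide, and expect most to fail.
8. Inspect the numerator and denominator separately to tell small differences from large scatter. Favor nuclei that several methods flag.
9. Treat amides that trade a water hydrogen bond for an internal one cautiously, because their error may not cancel. Use measured shifts only to detect offsets, since they average over all conformations.

The evidence is narrow and results vary between labs, so check a few residues with and without waters. Better separation does not prove greater accuracy.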